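Injecting tiny fluorescent clots into a rat's brain circulation is meant to reveal where they end up. They lodge in vessels, but can clear within a day by an undetermined route. A schedule borrowed from mice then finds nothing.

Blood tests for heart injury can likewise miss their target. In dosed mice, markers can rise and normalise before illness appears, probably because leakage subsides and the markers clear. Both signals end before anyone looks.

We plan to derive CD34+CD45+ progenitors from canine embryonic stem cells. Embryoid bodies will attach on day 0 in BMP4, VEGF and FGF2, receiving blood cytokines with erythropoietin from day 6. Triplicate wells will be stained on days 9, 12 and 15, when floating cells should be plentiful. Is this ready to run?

The plan leaves a long opening stretch unobserved, in which a temporary state could appear and disappear.

- The progenitors match the clots or markers.
- The human-style schedule matches the mouse timetable.
- Abundant floating cells match visible illness, a late cue.

We could therefore wrongly decide that the line makes no progenitors.

Revise it first. Dog iPSCs under these conditions show double-positive cells on days 6–7, just as the cytokines arrive, and can lose them by day 9, for unknown reasons. Embryonic stem cells may do likewise, but that needs checking. Stain daily on days 5–9, testing floating and adherent cells separately, and keep day 12 in case they are slower. Provisionally book the harvest for day 7.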